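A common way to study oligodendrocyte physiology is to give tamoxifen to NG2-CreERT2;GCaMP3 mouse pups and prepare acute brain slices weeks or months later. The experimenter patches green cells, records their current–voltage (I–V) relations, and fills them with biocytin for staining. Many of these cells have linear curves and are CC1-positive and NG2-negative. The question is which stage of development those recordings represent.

The answer follows from how a cell enters the data set.

First, recombination labels precursors. They keep dividing and differentiating throughout adulthood, so an old label can belong to a new oligodendrocyte.

Second, differentiating cells lose NG2, gain CC1 and become electrically linear before making myelin. Those measurements therefore cannot separate premyelinating from myelinating cells.

Third, a cell must be seen to be patched, and native GCaMP3 fluorescence fades with maturation. Let f be the myelinating fraction of labeled oligodendrocytes, and r their chance of being picked relative to premyelinating cells. Their expected share of oligodendrocyte recordings is:

p = rf / (rf + 1 − f)

As r approaches zero, so does p, even when myelinating cells are abundant. Visible linear cells are thus most likely still differentiating, even three months after induction. Staging requires evidence of myelin itself.

1. Stain filled cells for myelin basic protein (MBP), CC1 and NG2, dividing markers among cells if needed.
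2. Promote penetration with 1% Triton and four nights in primary antibody. Count negatives only where myelin stains at the same depth.
3. Examine confocal planes about 0.3 µm apart, since projections superimpose unrelated sheaths.
4. Classify NG2+/CC1− cells with rectification and sodium currents as precursors, linear CC1+/NG2− cells with ramified MBP-negative branches as premyelinating, and cells continuous with MBP+ sheaths as myelinating.
5. Lacking MBP or sheath evidence, call linear CC1+/NG2− cells "differentiating (putatively premyelinating)" and report selection by live fluorescence.

The dimming is known only qualitatively in this reporter system, so r has no established value and cannot serve as a correction factor. Test the premise with anti-GFP in fixed sections, where myelinating cells that appear only after amplification would support a low r. Recording those cells calls for a reporter verified to stay bright.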